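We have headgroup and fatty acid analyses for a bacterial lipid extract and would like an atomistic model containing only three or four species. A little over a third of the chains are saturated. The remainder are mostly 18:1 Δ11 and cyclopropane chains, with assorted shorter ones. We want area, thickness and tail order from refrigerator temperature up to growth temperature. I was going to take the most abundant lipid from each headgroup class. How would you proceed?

I would choose the species by their combined chain totals. Abundant lipids often carry one saturated tail each, which would push you to 50% saturation and could produce spurious gel on cooling.

Sort every measured chain into saturated, unsaturated or cyclopropanated. For a candidate mixture, multiply each lipid's mole fraction by its number of chains in a class, add these up, and divide by the mean number of chains per lipid. Adjust until both classes and headgroups match, giving one lipid two kinked tails if needed.

Next, replace native 18:1 Δ11 with oleoyl, 18:1 Δ9, and use cy17:0 cis-9,10 for the rings. The chains you omit helped keep the membrane fluid, and kinks nearer the middle restore some of that disorder.

This has not worked uniformly across laboratories, so simulate the complete composition too. Compare values and temperature slopes for area, thickness and trans dihedral fraction, with microsecond replicates at the coldest point. Revalidate outside CHARMM36, and use the complete model for permeability, compressibility or sorting around proteins.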